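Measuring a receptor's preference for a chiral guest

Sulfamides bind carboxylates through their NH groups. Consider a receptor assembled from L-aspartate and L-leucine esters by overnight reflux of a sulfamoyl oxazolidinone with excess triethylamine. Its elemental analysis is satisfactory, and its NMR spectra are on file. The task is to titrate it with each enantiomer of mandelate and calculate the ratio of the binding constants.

First establish that there is only one receptor. Prolonged exposure to hot base is suspected of inverting amino ester centres, and elemental analysis cannot reveal the resulting diastereomers. A titration would blend their affinities. Inspect the carbon spectrum for twinned peaks and quantify resolved NH proton signals. If the sample is mixed, remake it through the sulfamoyl chloride, prepared from one ester hydrochloride and sulfuryl chloride without base. Add the second ester, chill, introduce triethylamine last, and stir for half an hour at room temperature. The evidence is thin, so verify the replacement before titrating.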